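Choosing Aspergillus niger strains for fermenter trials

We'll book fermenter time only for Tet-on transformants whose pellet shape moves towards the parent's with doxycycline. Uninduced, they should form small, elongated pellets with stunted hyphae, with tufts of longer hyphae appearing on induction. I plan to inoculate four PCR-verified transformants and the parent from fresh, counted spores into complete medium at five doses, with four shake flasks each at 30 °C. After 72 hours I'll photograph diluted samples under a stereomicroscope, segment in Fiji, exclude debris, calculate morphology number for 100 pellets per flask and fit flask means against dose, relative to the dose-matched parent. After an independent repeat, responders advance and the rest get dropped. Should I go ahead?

Because strains will be dropped on one score, I want to work out how that score would respond to the expected rescue. Morphology number combines area, solidity, maximum diameter and elongation. It approaches one for smooth, round pellets and falls for irregular or elongated forms, which suits distinguishing compact pellets from loose mycelium. It is also dimensionless, so an increase in size alone does not change it.

These transformants may not follow that simple progression. Uninduced pellets should score low because they are elongated, although their stunted hyphae may give a fairly solid outline. On induction, tufts would enlarge the convex hull, reduce solidity and extend the maximum diameter. Those effects lower the score even if the core is becoming rounder. A strain recovering hyphal growth could therefore give a flat, falling or U-shaped dose response, and an independent repeat would probably reproduce the same misleading result.

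I am less worried about direct effects of doxycycline, since the dose-matched parent accounts for them. Fresh, counted spores control the influence of inoculum on pellet formation. Leaky expression or differences between integration events could alter responsiveness, but testing four transformants at five doses should reveal that. Excluding debris is reasonable, as even small pellets should be recognisable under the stereomicroscope.

I am fairly confident that morphology number alone risks discarding real responders, although I cannot tell how completely the opposing effects would cancel. I would keep the culture design and change the selection readout. From the same photographs, measure core size, core aspect ratio and the length of projecting hyphae separately, using outlines that preserve the tufts. Advance strains whose hyphae lengthen and whose cores move towards the dose-matched parent in size or shape in both runs, even if their morphology number does not improve.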